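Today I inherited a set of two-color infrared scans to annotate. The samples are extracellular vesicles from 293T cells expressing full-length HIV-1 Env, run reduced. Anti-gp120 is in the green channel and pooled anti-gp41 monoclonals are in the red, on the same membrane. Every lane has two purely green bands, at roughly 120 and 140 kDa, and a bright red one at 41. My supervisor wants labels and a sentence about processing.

I might expect precursor to look yellow in the overlay, but that assumes the red antibodies recognize it. An anti-gp41 pool can light up free gp41 and miss gp160, and sharing a membrane does nothing to fix that. Nor is 140 kDa too small for precursor. My provisional label for that band is therefore "putative gp160."

What I most need is another membrane probed for the membrane-proximal external region. I'll check our Env for the 2F5 epitope, then use that antibody at 2 µg/ml, with Env-free vesicles and a matched amount of known gp160 alongside. A dim but specific signal on the upper band, absent from the lower, would favor precursor. If the gp160 control stays dark, a blank tells me nothing.

I'll back this up with complete PNGase F digestion of denatured, reduced vesicles, looking for green products near 60 and 90 kDa, and see whether GNA lectin prefers the upper band. Little is known about how widely pools fail this way, so until I have checked, my sentence will say only that some Env is cleaved.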